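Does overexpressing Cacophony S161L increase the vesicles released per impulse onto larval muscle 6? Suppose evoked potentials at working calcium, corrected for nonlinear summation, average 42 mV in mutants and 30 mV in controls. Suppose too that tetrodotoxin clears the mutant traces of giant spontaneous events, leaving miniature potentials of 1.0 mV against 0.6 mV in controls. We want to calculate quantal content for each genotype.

An evoked response is a sum of single-vesicle responses, so quantal content equals the corrected amplitude divided by quantal size, q. Substituting the mean mini gives 30/0.6 = 50 for controls and 42/1.0 = 42 for mutants, an apparent decrease.

That substitution requires each mini to represent one typical evoked quantum. Yet S161L minis can stay enlarged in tetrodotoxin, and the reason is unsettled. Should they be mixtures of single and multiple vesicles with q still 0.6 mV, mutant content would be 42/0.6 = 70. Should quanta really be 1.0 mV, it would be 42. The direction of the answer thus depends on q. Limited data from one genotype favour a normal q, so it needs measuring here.

To isolate one vesicle, make release rare. With Poisson release of mean m, the fraction of stimuli releasing nothing is exp(−m), and double releases are m/2 times as common as singles. If 400 of 500 stimuli were to fail, m would be ln(500/400) = 0.22, and singles would outnumber doubles nine to one. The lowest cluster of successes would then mark q. The resulting recipe is practicable, although its superiority is unproven.

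First, overlay the existing mini distributions to confirm the shift. Next, record a few larvae of each genotype in 0.14 mM calcium without tetrodotoxin, moving to 0.1 mM if multiquantal responses continue. Plot the amplitudes and locate the first peak above the failures. If it is poorly defined, adjust each genotype to about 80% failures and obtain about 100 successes. Finally, calculate ln(trials/failures), remembering that it describes only that low calcium.

A mutant peak at 1.0 mV means keeping 42 and looking into vesicle size or receptors. No resolvable peak means reporting amplitudes and failure rates only. If both genotypes peak near 0.6 mV, report the mutant minis as possibly multivesicular and take 70 against 50 as the working estimate.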